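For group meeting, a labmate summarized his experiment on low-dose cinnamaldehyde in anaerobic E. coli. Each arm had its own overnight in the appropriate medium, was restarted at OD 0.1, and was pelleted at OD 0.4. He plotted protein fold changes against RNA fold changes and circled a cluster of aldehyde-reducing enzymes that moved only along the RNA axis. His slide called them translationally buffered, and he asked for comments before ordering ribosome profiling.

The most useful next samples are the two overnights. Two doublings leave a quarter of each pellet inherited, and a flat ratio can mean that the control is unexpectedly rich in an enzyme.

During fermentation, an untreated overnight builds up acetaldehyde and can induce the very genes that cinnamaldehyde targets. The treated overnight may dispose of its additive and finish with lower levels. Giving each arm its own medium therefore does not ensure a fair start, and the cluster need not contain any classic starvation genes.

He should quantify the circled proteins in each overnight against steadily growing controls. With treated level T, control level C and a constant transcript ratio r, ordinary translation of a stable protein predicts (T + 3r)/(C + 3). Hypothetical values of T = 2, C = 14 and r = 5 give no protein difference at all. He can also check today whether his controls contain plentiful enzyme but little message.

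Carryover remains unproven until tested. Ribosome profiling becomes worthwhile if the inocula cannot explain the cluster, or if it survives about eight exponential doublings under continued treatment.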